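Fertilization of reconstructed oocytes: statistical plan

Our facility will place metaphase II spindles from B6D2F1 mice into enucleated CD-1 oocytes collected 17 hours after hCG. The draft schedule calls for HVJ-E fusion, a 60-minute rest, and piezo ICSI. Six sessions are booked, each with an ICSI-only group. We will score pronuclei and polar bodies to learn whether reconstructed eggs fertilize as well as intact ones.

Fertilization counts after spindle transfer can include eggs that resumed meiosis before sperm arrived, because aspiration and even HVJ-E fusion can activate them. The drafted rest could therefore depress our result. We will inject intact recipients first, move them immediately into 2.5 µM cytochalasin B for 5–10 minutes, exchange spindles, fuse without delay and wash thoroughly. The endpoint is zygotes with two pronuclei and a second polar body per reconstructed oocyte, compared with the ICSI-only rate. Since evidence across laboratories is mixed, operators must also run the drafted order on age-matched eggs each session.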